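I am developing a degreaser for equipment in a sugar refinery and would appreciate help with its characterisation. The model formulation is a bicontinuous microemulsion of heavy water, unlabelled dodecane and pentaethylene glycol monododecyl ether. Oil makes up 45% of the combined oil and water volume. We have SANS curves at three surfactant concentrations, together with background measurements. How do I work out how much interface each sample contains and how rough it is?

Most people would start with a Porod fit that allows for a blurred interface, and that is the right choice for you. It becomes unreliable when the film carries bulky hydrogenous sugar headgroups, as with glucosides or rhamnolipids, because extra high-q intensity can depress the fitted roughness and inflate the area. Your surfactant is a plain ethoxylate, so that concern does not apply.

Remove the incoherent background from each curve and fit I = Kq⁻⁴exp(−q²t²) well past the peak. As a routine check of the fitting range, look for a horizontal stretch in q⁴exp(q²t²)I against q. The parameter t is your roughness, which is commonly about 4–5 Å for this surfactant family.

Next, evaluate the invariant Q = ∫q²I dq, using the same extrapolation procedure for all three concentrations. The area per volume follows from S/V = πφ(1−φ)K/Q, with φ = 0.45. It should grow roughly in proportion to the amount of surfactant in the film. Given flat plateaus, you can quote both quantities directly with their error estimates.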